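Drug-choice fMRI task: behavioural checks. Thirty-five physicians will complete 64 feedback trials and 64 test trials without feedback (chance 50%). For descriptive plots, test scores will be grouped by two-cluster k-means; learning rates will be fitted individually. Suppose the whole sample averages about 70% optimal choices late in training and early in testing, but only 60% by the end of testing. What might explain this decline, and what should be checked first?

The timing is informative. Your physicians carry their 70% into early testing, so the learning initially survives the removal of feedback. They then lose half of their margin above chance. Without feedback, uncertain associations can fade and people can drift from a rule, while the test also loses the reward that kept them engaged. By then they have spent a long time lying still in a noisy scanner, which encourages drowsiness and discomfort.

The response setup could contribute too. A tired hand or shifted button box can produce late or missing presses, and scoring those as errors would resemble forgetting. To explain the whole fall, misses would have to rise from almost none to about one trial in seven. That is a lot for a simple choice, but a few sleepy participants could supply part of it, and the logs will show it immediately.

Trial order is another possibility. If everyone sees the same sequence, harder cases might collect near the end. This largely disappears as an explanation if order was randomised for each person. The k-means grouping and learning-rate fits cannot produce the decline, because neither changes the raw whole-sample average.

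I would first plot missed responses and accuracy among answered trials across the test for each physician, with reaction times alongside, and confirm that early and late cases are comparable. Rising misses, erratic reaction times and increasing head motion would point to fatigue or discomfort. Falling accuracy with prompt, steady responses would fit forgetting or a change of strategy better, although quick guessing can look similar. The likeliest reading is a real, modest loss of performance from waning attention and unreinforced memory, concentrated in those who had learned, since people already at chance have nothing to lose. The averages alone cannot separate those two causes.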